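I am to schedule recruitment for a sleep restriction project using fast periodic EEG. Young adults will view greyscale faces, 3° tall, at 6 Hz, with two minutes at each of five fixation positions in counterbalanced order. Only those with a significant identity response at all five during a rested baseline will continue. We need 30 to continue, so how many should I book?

Fatigue would be the usual concern, but counterbalancing keeps it from falling on any one position. My estimate depends more on the fact that admission requires repeatedly detecting a fine discrimination between small, briefly seen images. Small images may yield too little detail in one glance, and a weak signal seldom clears a threshold five times running.

Here the signal is the identity response, and every miss costs me a volunteer. I would turn away many people with ordinary face perception and keep an unrepresentative few.

With 3° faces and two minutes per condition, only about one adult in seven is significant at all five positions, which would mean some 200 bookings. Detection improves with height until about 6.7° and then levels off, with roughly two thirds passing throughout. I will therefore have the faces enlarged to at least 6.7° before booking anyone. For a conservative yield, I raise the per-position rate, about 0.85, to the fifth power, which gives 0.44. I will reserve 70 baseline slots with the larger faces, expecting that about 50 may be enough.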